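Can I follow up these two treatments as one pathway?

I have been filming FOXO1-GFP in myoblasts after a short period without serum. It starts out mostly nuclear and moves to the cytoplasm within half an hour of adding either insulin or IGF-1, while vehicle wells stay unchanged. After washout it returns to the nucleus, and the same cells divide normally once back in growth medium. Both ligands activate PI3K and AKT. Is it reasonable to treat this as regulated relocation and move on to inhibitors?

Yes, go ahead. That inference becomes risky with death-inducing treatments, because dying cells can release nuclear proteins nonspecifically under one stimulus and selectively under another. There you would image a related nuclear protein under every treatment before proposing a common mechanism.

Your cells, however, take FOXO1 back into the nucleus and go on dividing, so release from dying cells does not explain your movies. Quantify the shift against vehicle, test whether PI3K and AKT inhibitors prevent it with each ligand, and confirm with a FOXO1 mutant lacking the AKT phosphorylation sites.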